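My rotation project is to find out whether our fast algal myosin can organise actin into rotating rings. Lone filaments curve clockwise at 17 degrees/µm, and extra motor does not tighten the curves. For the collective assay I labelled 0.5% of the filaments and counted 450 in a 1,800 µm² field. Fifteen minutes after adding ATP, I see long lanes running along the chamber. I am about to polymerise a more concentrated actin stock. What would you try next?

Your existing stock is ample. The density is 450 ÷ (1,800 × 0.005), or 50 filaments/µm², and I would bring it down to about 15, which means 135 labelled filaments per field.

Those lanes probably follow the flow that filled the chamber. Filaments have to veer out of them to make rings, and having more neighbours appears to keep them in line. Extra actin would therefore make rings slower and scarcer, even with room left on the glass. You need only enough for collective motion to begin.

Try about a third of your current concentration and recount. Allow binding without ATP, rinse off the excess, and film dimly for 15–20 minutes from the moment ATP enters. Avoid methylcellulose for now. Once ten minutes have passed, look for fixed, clockwise rings, probably at least 7 µm across (115/17).

If lanes survive, check the rinse and dilute again. If you see only solitary circling, you have diluted too far. Let those signs guide you, as the ideal density has been only coarsely mapped.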